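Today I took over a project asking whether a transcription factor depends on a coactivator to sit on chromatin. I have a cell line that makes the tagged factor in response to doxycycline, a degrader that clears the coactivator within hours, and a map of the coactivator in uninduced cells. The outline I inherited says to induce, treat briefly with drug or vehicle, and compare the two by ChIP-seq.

What must be equal between my arms is the amount of nuclear factor, and equal doxycycline doesn't guarantee that. Removing a coactivator can, oddly, increase transgene expression, as brief CBP/p300 degradation can. I can't assume that generalises beyond the one line it is known in, but if it happens here, surplus factor could fill in for weakened binding. Spike-ins correct for sample handling and would miss it.

So I'll start with a quantitative immunoblot of nuclear extracts, timed exactly like the ChIP. If the bands differ, I'll vary doxycycline in the drug arm until they agree, aiming near physiological expression. I won't simply divide signal by protein, since binding needn't be linear.

The ChIP batch gets its own abundance and depletion checks. I'll read signal separately at coactivator-rich and coactivator-poor sites, then back it up with an inhibitor or interaction mutant whose expression I've also checked.

Persistent occupancy with matched protein would mean the coactivator is largely unnecessary for maintenance over those hours. With elevated protein, it would leave my question open.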